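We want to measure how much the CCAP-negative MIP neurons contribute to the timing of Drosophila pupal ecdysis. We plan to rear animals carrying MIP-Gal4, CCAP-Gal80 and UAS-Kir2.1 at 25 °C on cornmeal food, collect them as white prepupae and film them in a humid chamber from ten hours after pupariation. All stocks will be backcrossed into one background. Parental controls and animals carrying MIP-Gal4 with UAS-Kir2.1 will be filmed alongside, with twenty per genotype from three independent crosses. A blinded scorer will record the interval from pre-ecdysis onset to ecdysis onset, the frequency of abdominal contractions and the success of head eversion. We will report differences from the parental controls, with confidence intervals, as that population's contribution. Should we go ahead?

If the CCAP-negative MIP neurons help time ecdysis, our filming should catch it. Head eversion comes about twelve hours after pupariation at 25 °C, so starting at ten leaves room to see pre-ecdysis begin. Backcrossing and parental controls cover background and insertion effects, blinding protects the scoring, and twenty animals should reveal a substantial shift. Silencing throughout development could allow compensation, but that limits our wording more than it undermines the experiment.

We are less sure which cells we will actually silence. MIP-Gal4 has to drive Kir2.1 in the CCAP-negative cells at this stage, and CCAP-Gal80 has to spare those cells while blocking expression in every neuron that makes both peptides. So far we have only the transgene names to tell us that. Gal80 could be too weak or arrive too late in some CCAP neurons, particularly those that begin expressing CCAP shortly before pupal ecdysis. Because CCAP neurons are central to this behavior, residual Kir2.1 in a few could produce a defect that we would credit to the wrong population.

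Would the animals without Gal80 expose that? If they fail at head eversion and Gal80 rescues them, we know it does something. But a remaining delay would look the same whether it came from incomplete protection or from our target cells, and complete rescue could simply mean the driver misses those cells. Behavior alone cannot separate these readings.

We should go ahead once we have checked expression. We will stain about eight nervous systems each with and without Gal80, ten hours after pupariation, for CCAP, MIP and the GFP tag on Kir2.1, adding UAS-GFP if ours is untagged. If Gal80 removes the signal from CCAP neurons and leaves it in the CCAP-negative MIP cells, we film as planned. Otherwise, we replace the faulty line first.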